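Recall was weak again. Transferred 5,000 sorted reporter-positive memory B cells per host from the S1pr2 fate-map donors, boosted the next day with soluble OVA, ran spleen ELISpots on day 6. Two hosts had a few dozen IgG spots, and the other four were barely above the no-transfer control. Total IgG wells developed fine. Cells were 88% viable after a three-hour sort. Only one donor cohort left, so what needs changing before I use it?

My best bet is inadequate T cell help, assuming your hosts are naive, because soluble OVA primes poorly. Prime hosts with OVA 323-339 peptide in adjuvant two to four weeks ahead, which limits antibody against native OVA, then boost with 50 µg OVA in alum. If time is short, cotransfer about 50,000 OT-II cells instead.

Too few specific cells is next likeliest, since only some reporter-positive cells bind OVA and few engraft. Check an aliquot with OVA probes and give 15,000 to 20,000 cells to fewer hosts. S1pr2 fate mapping can also label GC-independent IgM memory, which yields little early IgG. This may not apply to your donors, so check that aliquot's switched fraction before setting the dose. Your viability and IgG detection look fine.

Before using the cohort, pilot this with memory cells from immunized wild-type mice, including immune splenocytes to verify the OVA coating. Keep identically primed and boosted no-transfer controls, and confirm donor origin by reporter flow on day 6.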